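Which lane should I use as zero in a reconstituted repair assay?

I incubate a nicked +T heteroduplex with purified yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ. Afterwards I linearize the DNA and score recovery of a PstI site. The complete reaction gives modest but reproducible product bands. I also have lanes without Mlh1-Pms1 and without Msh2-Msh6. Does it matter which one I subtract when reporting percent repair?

Run a new reaction that lacks only the polymerase, and subtract that instead. PstI efficiently nicks the insertion-free strand of an unrepaired +T site. When Mlh1-Pms1 has incised the opposite strand within roughly five nucleotides, you usually get product-sized bands with no synthesis at all. Both of your omissions prevent that incision, so neither reveals the problem.

1. Treat supercoiled, covalently closed heteroduplex with PstI alone. Nicked circles indicate single-strand cutting. Confirm with oligonucleotide heteroduplexes carrying a nick beside the mispair.
2. Switch to a C-C mispair if your question allows. It is far less vulnerable, although not immune.
3. Prepare the polymerase-free tube with identical DNA, Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA, nucleotides, metals and any Exo1.
4. Digest with PstI and your linearizing enzyme. Percent cleaved is 100 × fragments / (fragments + full-length linear DNA). Report the complete value, the polymerase-free value and their difference.
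5. Verify once that the background disappears with endonuclease-dead Mlh1-Pms1.

Your lane without Msh2-Msh6 has a second fault. Polymerase δ can restore the site by strand displacement, which yeast Msh2-Msh6 can suppress by binding PCNA. Leaving the complex out can thus overstate background, and with plenty of Rad27 that lane may even exceed the complete reaction. Test mispair dependence with Msh2-Msh6(F337A), which binds mispairs poorly but still suppresses displacement. Mispair-dependent repair should vanish. More displacement in the omission lane than in the mutant lane shows that suppression operates in your system. Lower enzyme concentrations, a 3′ nick or polymerase ε will reduce nonspecific restoration.

The false cleavage involves only a small share of the DNA, so it matters most for weak signals. It is a particular concern with manganese and no Exo1, and may be smaller otherwise. Treat the correction as approximate, because some background molecules might really be repaired when polymerase is available.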